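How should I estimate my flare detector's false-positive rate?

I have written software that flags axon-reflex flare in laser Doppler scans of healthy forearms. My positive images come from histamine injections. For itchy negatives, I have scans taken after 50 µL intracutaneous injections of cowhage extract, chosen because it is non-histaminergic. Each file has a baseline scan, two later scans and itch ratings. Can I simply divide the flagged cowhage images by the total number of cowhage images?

Best answer: That would count correct detections as errors, because many of your negatives probably contain flare. Cowhage is nearly flare-free only on spicules. Injected extract dilates roughly ten times the area, apparently by reaching deeper mechano-insensitive C-fibres.

Rebuild the negative class first. With ethics approval, inject 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at just 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both itch while largely sparing those fibres, although BAM8-22 may redden the skin locally. Use separate forearm sites at least 10 minutes apart, including a vehicle site.

Scan at baseline, 1.5 and 3.5 minutes. Independently of your detector, multiply the number of pixels above baseline noise by pixel area and keep the larger result. Start with a cutoff near 1 cm², adjusted against vehicle and histamine. Review trials with spreading flare or peak itch below 1 out of 10.

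The evidence for these agents is limited, so pilot them. Your false-positive rate is then flagged verified negatives divided by all verified negatives.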